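A bacteriologist would naturally assume that a protein seen on a blot, but not on intact cells, had never been exported. Yet a single substitution can produce this pattern in a working surface protein. Its fold probably conceals sites that blotting lays open. In general, antibodies locate a protein only if the preparation leaves them a route to it.

**Exercise**

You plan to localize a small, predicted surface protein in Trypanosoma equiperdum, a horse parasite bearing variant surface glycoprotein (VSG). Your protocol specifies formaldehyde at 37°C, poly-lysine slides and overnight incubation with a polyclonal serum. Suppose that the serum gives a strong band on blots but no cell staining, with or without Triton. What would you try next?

**Solution**

The target would be detected when unfolded and missed in its fixed surroundings. That pattern can arise whenever sites are enclosed, and here it could lead you to reject a correct surface prediction. The blot and the dark cells match the bacterial case, but the enclosure may be formed by neighbouring VSG instead of the protein's own fold. If so, changing the fixation could be enough.

In bloodstream T. brucei, proteins under VSG can lose all staining when fixed at 37°C. The coat probably becomes a cross-linked mesh that detergent cannot dissolve. Whether this extends to T. equiperdum needs testing.

Dilute live cells with five volumes of ice-cold buffer containing glucose, wash at 4°C, and then fix in 3% paraformaldehyde at 0°C for 10 minutes. Compare them with warm-fixed cells, each with and without 0.1% Triton, at identical imaging settings. Staining that requires cold fixation but no detergent would suggest an external site sheltered by the coat.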